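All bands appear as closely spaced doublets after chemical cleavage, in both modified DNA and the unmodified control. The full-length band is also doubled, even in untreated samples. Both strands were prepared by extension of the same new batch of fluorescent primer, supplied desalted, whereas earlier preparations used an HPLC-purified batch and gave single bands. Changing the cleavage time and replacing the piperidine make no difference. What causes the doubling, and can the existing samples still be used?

The desalted primer is almost certainly a mixture of two labelled species, most likely full-length primer and a version one nucleotide short, or possibly two dye isomers. Every fragment inherits that difference, so the doubling precedes cleavage.

Run the old and new primers alone on a 20 percent denaturing gel, loading lightly. A doublet in the new batch confirms it.

The existing samples are usable for reading patterns and comparing protection wherever the pairs are resolved. Sum both bands consistently, and avoid quantifying guanine runs where neighbouring pairs overlap.

For publication, repeat the extension with HPLC-purified primer, specifying a single dye isomer. If the samples are precious, try gel-purifying one full-length band from the uncleaved stock, which works best for short strands. Already cleaved samples cannot be rescued this way.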